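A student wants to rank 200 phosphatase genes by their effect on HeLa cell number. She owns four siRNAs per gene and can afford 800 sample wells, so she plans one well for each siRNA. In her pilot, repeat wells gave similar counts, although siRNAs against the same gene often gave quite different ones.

1. How do such counts arise? Each siRNA silences its target plus unintended transcripts, adding its own bias that repetition cannot remove.

2. What layout serves her better? She should pool each quartet equally, at 20 nM total, in duplicate. Pools can match the reproducibility of averaged singles with a quarter of the wells per replicate, leaving her 400 for fresh sequences against top genes.

3. Is that guaranteed? No, findings differ between laboratories. She should score some genes both ways and compare each format's correlation with an independent library.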